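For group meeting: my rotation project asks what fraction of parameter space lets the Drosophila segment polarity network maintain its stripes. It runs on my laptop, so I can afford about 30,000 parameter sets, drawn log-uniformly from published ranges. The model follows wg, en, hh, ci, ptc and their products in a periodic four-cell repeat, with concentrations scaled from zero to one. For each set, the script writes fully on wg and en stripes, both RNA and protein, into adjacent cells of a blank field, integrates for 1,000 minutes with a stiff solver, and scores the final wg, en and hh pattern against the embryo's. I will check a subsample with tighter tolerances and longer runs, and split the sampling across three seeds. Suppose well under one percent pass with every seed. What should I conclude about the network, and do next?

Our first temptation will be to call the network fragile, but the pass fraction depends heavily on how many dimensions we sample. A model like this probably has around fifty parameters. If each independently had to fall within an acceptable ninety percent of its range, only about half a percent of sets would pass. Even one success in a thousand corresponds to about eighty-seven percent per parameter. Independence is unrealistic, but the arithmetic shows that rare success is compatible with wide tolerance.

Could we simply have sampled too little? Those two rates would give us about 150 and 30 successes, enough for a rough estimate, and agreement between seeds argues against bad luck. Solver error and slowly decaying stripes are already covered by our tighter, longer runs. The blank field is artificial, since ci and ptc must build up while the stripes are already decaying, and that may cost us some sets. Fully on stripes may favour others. We have no reason to think those effects cancel. Could a set hold the finished pattern, yet fail because of where we started it? With no Ci at first, there is no Ci repressor, so Wg could switch on en in the wrong neighbour. In a network with several stable states, that brief error can become permanent. Every seed and longer run shares the same start, so none would expose it. We cannot yet tell whether this costs a few passes or most of them.

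For now, we should conclude only that few sets reach the pattern from a blank field. Next, for each of the same sets, we solve for the steady state of ci, ptc and their proteins without En or Hh. We assign those values to the cells outside the en stripe, seed the stripes as before, rerun, and report both fractions. If many failures become passes, our first number understated the network's ability to maintain stripes.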